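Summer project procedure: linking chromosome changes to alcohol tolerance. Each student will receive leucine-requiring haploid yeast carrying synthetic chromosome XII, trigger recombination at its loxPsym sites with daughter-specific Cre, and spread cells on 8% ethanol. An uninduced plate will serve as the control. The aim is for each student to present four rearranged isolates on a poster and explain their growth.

Many ethanol survivors of this induced strain have no detectable rearrangement, even when the control plate is empty.

1. Install a reporter in which Cre-mediated inversion turns on LEU2, so that recombinase activity leaves a heritable record.
2. After induction, select on 8% ethanol and without leucine simultaneously. Most or all of the few resulting colonies will be rearranged.
3. Genotype each isolate before counting it, because the reporter records Cre activity alone.
4. A change can be incidental, so map it by backcrossing and rebuild it in the parent before presenting it as the explanation.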